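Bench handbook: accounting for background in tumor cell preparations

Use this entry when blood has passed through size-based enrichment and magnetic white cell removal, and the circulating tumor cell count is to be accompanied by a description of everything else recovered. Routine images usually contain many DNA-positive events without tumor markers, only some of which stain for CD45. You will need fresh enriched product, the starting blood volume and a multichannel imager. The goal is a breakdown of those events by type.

1. Include fluorescent concanavalin A to detect bare nuclei. These can be the commonest background object, at around half the total and a few times the erythroblast count. Their size keeps them in the product, and their lack of surface antigens hides them from depletion beads and lineage antibodies. The lectin labels sugars on their envelopes.

2. Complete the panel with a DNA dye, tumor markers, CD45/CD16, glycophorin A and CD41, and record brightfield. Every class needs positive evidence, because naming erythroblasts by elimination inflates their number.

3. Establish the lectin concentration and cutoff with whole cells and purposely isolated nuclei, since intact surfaces bind some lectin too. With fixed slides, try applying it before fixation and confirm that the distinction holds. Permeabilized cells expose internal membranes that can also stain.

4. Set tumor-marker-positive events aside. Score the remaining DNA events as bare nuclei (concanavalin A), leukocytes (CD45/CD16), erythroblasts (glycophorin A) or megakaryocytes (continuous CD41 with fitting morphology). Each must fall below the cutoff for the other three stains, which prevents double counting. Ignore speckled CD41 when assigning classes, as it comes from adhering platelets.

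5. Log all other patterns as unclassified, because tumor cells lacking your markers may be among them.

6. Record count divided by milliliters of input blood, and count divided by all DNA-positive, tumor-marker-negative events. These describe burden and composition, respectively.

7. Verify that scored nuclei lack cytoplasm, and run healthy donor blood identically as a reference. Coverage above 90% is achievable, so a much lower figure calls for checking reagents and cutoffs before pursuing rare lineages.

8. State the limits. The expected shares have slender support and may shift with size cutoff, red-cell lysis, positive capture or weaker depletion. Some patients are rich in erythroblasts. The stain cannot show where or when a nucleus lost its cell. If these stains were omitted, report marker-negative events as a probable but unverified mixture of mainly bare nuclei and fewer erythroblasts.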